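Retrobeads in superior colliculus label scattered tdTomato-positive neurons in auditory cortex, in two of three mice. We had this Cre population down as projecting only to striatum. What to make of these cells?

They could well be a real corticocollicular projection. Layer 5 pyramidal tract neurons in auditory cortex project to the colliculi and commonly send collaterals to striatum, so a population characterized by its striatal terminals can include them. If "only striatum" came from a reporter cross, this pathway may simply have been missed, since a reporter can show a dense tract clearly while leaving thin or scattered axons invisible. Two of three mice is worth following up, but I'd check these possibilities before revising the description:

1. The line includes some pyramidal tract neurons. Look for large layer 5b somata with thick apical dendrites, and stain for CTIP2. If the double-labeled cells fit that description while most tdTomato cells don't, you probably have a mixed population.
2. The label reflects earlier Cre expression. If tdTomato comes from a reporter cross, it also marks cells that expressed Cre only during development. Injecting a Cre-dependent AAV with a different fluorophore in adults will show whether they belong to the population you normally target.
3. The beads spread beyond superior colliculus. Check all three deposits for spread into inferior colliculus or its brachium, and for leakage into overlying cortex. That would change which target you assign, although it would still mean a projection outside striatum. Compare depths too, since auditory input favors the deeper layers and a superficial deposit could explain your negative mouse.
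4. The overlap is only apparent. Take confocal stacks with sequential channels and confirm that beads lie inside the soma. This matters especially with red beads, whose spectrum overlaps tdTomato, so use green beads or far-red CTB next time.

Start with the existing sections, checking overlap, layer and injection sites. Count double-labeled cells as a fraction of both the tdTomato and bead populations, remembering that beads sample only a small terminal territory.

The most useful new experiment is a strongly expressing Cre-dependent synaptophysin-GFP injection into adult auditory cortex on one side, with a Cre-negative control, examined after three to four weeks. Cover the area well, since small injections can miss a projection, and search serial sections through superior colliculus. Boutons there would confirm the projection, even without a visible tract. Until then, I'd describe the population as striatum-projecting with a possible collicular projection of unknown size, and avoid attributing effects of somatic manipulations solely to striatum.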